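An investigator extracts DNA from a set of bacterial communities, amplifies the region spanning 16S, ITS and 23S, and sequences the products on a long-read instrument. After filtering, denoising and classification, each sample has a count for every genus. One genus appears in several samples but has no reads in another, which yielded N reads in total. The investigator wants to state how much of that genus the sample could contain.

Let p be the genus's true share. To be counted, its DNA must be extracted, amplified, retained by the software and correctly named. Combine these steps into r, its recovery relative to the whole community, so each read belongs to the genus with probability pr.

The chance of no reads is (1 − pr)^N, approximately exp(−Npr). Setting this to 0.05 gives the 95% bound:

p ≤ 3/(Nr), approximately.

The familiar 3/N assumes r = 1. As r approaches zero, the bound stops excluding anything, and even a genus at 10% or more can go unseen. Large N cannot fix an unknown r. Positive samples establish only that something was recovered from those samples.

A ceiling therefore requires either measured recovery of the relevant strains or another assay. Test the same DNA by short-read 16S sequencing with different primers, including positives and extraction blanks. If it is also negative, quote its validated detection limit. Without such evidence, report non-detection and give no percentage.

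How often r collapses is unsettled and varies among laboratories. Check yours by processing a mock community of relevant strains from extraction onward.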